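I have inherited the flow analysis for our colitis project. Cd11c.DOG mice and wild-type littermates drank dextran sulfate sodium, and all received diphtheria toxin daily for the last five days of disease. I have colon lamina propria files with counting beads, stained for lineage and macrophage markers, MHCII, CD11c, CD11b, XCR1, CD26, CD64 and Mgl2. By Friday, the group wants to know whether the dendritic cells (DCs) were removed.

My first instinct is to compare total MHCII+CD11c+ or CD11b+ DC counts. But with repeated dosing during inflammation, CD64+ inflammatory DCs can exceed control numbers and completely hide conventional DC losses. That evidence comes from allergic lung, so I must check it in colon.

I will exclude macrophages by marker combinations, then count XCR1+ cDC1s, CD26-high cDC2s (including Mgl2+ cells) and CD26-low CD64+ DCs separately. For each, depletion is 1 − (mean transgenic count / mean wild-type count). If the conventional subsets fall, I can report their depletion even with flat totals.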